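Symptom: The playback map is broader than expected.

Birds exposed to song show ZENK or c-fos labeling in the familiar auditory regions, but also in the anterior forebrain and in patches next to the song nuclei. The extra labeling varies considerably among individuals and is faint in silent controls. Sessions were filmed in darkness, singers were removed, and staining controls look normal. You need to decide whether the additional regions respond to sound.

Redo the comparison using only birds whose stillness you have measured. Song often provokes hopping in the dark, which induces these genes around the song nuclei, and a movement log corrects nothing until it governs inclusion.

Score hops, steps and wing movements blind to treatment, covering the session and the previous hour. Ask someone who has not seen the sections to set a cutoff from resting controls. Retain awake, nonsinging birds that meet it in either group, and disclose the exclusions, which may remove the keenest responders.

Be prepared to lose half or more of the playback group. That estimate rests on little evidence, so calculate your own retained fraction p and test about n/p birds to finish with n.

Interpret each region separately. If still listeners exceed still controls, it is hearing-responsive, even if movement also activates it. If only movers show induction, label it movement-associated, remembering that a small sample can miss weak auditory responses. If retained birds still show induction in the anterior striatum or cerebellar lobule VI, check their videos for overlooked activity.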